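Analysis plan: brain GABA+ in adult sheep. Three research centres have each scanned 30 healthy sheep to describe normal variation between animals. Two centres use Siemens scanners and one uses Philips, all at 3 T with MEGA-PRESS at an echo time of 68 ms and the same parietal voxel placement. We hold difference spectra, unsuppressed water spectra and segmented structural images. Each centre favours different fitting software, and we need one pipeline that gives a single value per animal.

We will select the pipeline by the signal it assigns to GABA+, and will not rank candidates by residual size. Around half of the 3.0 ppm peak comes from macromolecules. When a basis omits them, GABA can broaden to take in both that signal and a separate feature at 3.2 ppm. The fit then looks excellent, although its estimates are probably inflated and less faithful to differences between animals.

1. We will run every candidate on all spectra. For each vendor, we will superimpose the mean data, individual components, baseline and residual. Vendors stay separate because the 3.2 ppm feature tends to be strongest on Siemens systems.

2. These plots will be our main screen. A component extending over 3.2 ppm suggests overestimation, and a baseline climbing beneath 3.0 ppm suggests underestimation. Residual peaks are acceptable in a fit that avoids both.

3. We will refit the basis-set models with a stiff baseline and a Gaussian at 3.0 ppm, scaled to two protons and 14 Hz wide at half maximum. GABA+ will be this component plus GABA. We expect only a modest gain, and will repeat the screen because the Gaussian can also spread.

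4. We will take water-referenced estimates without tissue correction. Each pipeline's values at each centre will be multiplied by the global median divided by their own median.

5. Because grey matter is richer in GABA than white, we will calculate each pipeline's Spearman correlation with grey matter fraction, excluding bivariate outliers.

6. We will bootstrap animals, using the same resamples for all pipelines, and drop any pipeline whose correlation is clearly weaker. If the differences are uncertain or tissue fractions barely vary, the plots will decide.

Grey matter tracking is only a proxy for accuracy. Support for this approach comes mainly from default fits in young adult humans, so we will check that our sheep spectra show the same features.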